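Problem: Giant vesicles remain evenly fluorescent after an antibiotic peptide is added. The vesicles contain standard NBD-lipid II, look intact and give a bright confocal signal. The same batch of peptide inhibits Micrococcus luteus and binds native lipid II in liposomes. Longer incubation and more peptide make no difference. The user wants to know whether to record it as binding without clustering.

Do not score this as negative yet. The standard probe carries NBD on the stem lysine, where it can suppress clustering by ligands that contact the pentapeptide. Neither a mobile lysine nor a contact-free micelle model rules this out. Unless membrane data exclude stem involvement, remake the vesicles with about 0.4 mol% lipid II labelled at the tail's omega end. This remedy has little comparative testing and may upset tail-binding ligands. Whatever the images show, look for assemblies by atomic force microscopy using 1 mol% native lipid II, with target-free bilayers as controls.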